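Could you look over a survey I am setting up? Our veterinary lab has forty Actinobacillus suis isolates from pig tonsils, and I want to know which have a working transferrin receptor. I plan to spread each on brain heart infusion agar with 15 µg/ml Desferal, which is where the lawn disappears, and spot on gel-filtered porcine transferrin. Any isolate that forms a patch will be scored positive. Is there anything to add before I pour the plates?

Yes, obtain a receptor-null mutant and its parent first. On barely cleared agar, bacteria can form patches without the receptor, even on gel-filtered transferrin, so you could overcount positives. Try both strains at 10–50 µg/ml Desferal, extending the series if necessary, since thresholds need establishing for your species. Find where the mutant stops forming patches while the parent thrives. Survey comfortably above that boundary, including the mutant in every batch. Retest negatives at the bottom of the valid range, because strong chelation also stops isolates with accessory defects. Without the mutant, report receptor dependence as unverified.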